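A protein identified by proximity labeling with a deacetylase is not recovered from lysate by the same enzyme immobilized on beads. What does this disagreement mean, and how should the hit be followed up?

Most often it means that the protein comes near the enzyme in cells but does not bind tightly enough to survive a pull-down. Proximity labeling accumulates encounters within roughly 10 nm, whereas a pull-down needs a complex that withstands dilution and washing. The negative result therefore leaves the hit open.

There are five main explanations to consider:

- The contact is transient, as is typical of substrates. Try concentrated lysate, brief washes and a catalytically impaired trapping mutant, or crosslink cells with about 1 mM DSP for 30 minutes before immunoprecipitation.
- The protein is a neighbor or background. Check enrichment across three replicates against the labeling enzyme alone, expressed at a similar level in the same compartment.
- The protein is already deacetylated at harvest, so it may bind poorly despite a strong input. Deplete the deacetylase or inhibit it in living cells (for sirtuins, start with 10 mM nicotinamide for 24 hours), since inhibitor added at lysis cannot restore lost marks. Not every partner needs this, so run untreated cells alongside and compare capture relative to each input.
- Binding needs something else the lysate lacks, such as a bridging partner or chromatin. Co-immunoprecipitate the endogenous enzyme to retain partners.
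- The immobilized enzyme is inactive or obstructed. Test its activity on the beads and its capture of a known partner, and move the tag or change expression host if it fails.

I would start with the cheap checks, confirming that the hit beats the localization control, that the protein is present in the cleared input, and that the bait works. If the protein stays in the pellet, nuclease treatment or stronger extraction may solve the problem.

Next, test whether it is a substrate. Knock out or selectively inhibit the deacetylase and measure the candidate's acetylation, ideally by site-specific mass spectrometry normalized to protein abundance. An increase in the knockout that is reversed by wild-type but not inactive enzyme is good evidence, and deacetylation with purified components shows that the effect can be direct.

If acetylation is unchanged, consider redundancy with a related deacetylase, a different acyl mark or a noncatalytic association. A proximity ligation assay can support closeness at endogenous levels, but describe the protein as proximal until you have evidence of binding or turnover.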